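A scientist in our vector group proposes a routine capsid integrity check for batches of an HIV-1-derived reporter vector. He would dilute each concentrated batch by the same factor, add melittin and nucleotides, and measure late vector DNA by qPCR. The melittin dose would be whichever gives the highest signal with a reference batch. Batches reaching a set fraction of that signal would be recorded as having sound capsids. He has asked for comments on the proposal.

The dose needs a different test before this can count as a capsid check. In purified HIV-1 particles, melittin below about 2.5 µg/mL can allow late DNA synthesis without addition of IP6, which stabilizes the capsid. I would expect the vector to share this behavior, in which case the brightest signal could come from a condition that says little about stability.

He should match batches by capsid protein, starting near 50 nM, since equal dilution does not ensure equal input. He should then run the reference at 1, 2.5 and 10 µg/mL melittin, splitting each into reactions with 40 µM IP6 and with none. Controls without melittin and without dNTPs belong on the plate, the latter to uncover residual plasmid. If dependence is faint, 10 µg/mL is the first setting to try.

I would drop my objection if his highest-yielding dose also showed a clear fall in late DNA without IP6. Adopt a dose that combines that fall with strong supplemented synthesis, and include an IP6-free reaction for every batch.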